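In budding yeast that store only steryl esters, lipid droplets can be few and small at 30°C, and even seipin loss can give only a mild morphology defect. Scoring mutants at this usual temperature therefore risks dismissing a relevant gene.

Grow these cells at 37°C instead. Droplets become more numerous, and seipin mutants show a pronounced defect, with both tiny and supersized droplets. The cost is altered membrane lipids, and unchanged viability shouldn't be assumed.

Warming raises the steryl ester share of total lipid, which probably contributes to the clearer defect. Alternatively, heat or the membrane changes may make droplet assembly more dependent on seipin.

The following recipe is workable.

1. Inoculate overnight precultures of the parent, your mutant and a seipin deletion control (sei1Δ) at OD 0.1 into inositol-free synthetic medium with 20 g/L glucose.
2. Shake at 200 rpm and 37°C for 24 hours, then check viability.
3. Stain with 1 µg/mL BODIPY 493/503 and image by super-resolution confocal microscopy.
4. Separate droplets by watershed and measure those with circularity 0.8–1.0. Inspect excluded objects, since this filter may discard abnormal clusters.
5. Compare whole size distributions in 0.05 µm bins, because tiny and supersized droplets can cancel in a mean.

The benefit holds for Sei1 and Ldb16 mutants in BY-derived dga1Δ lro1Δ cells, and isn't established for other genes. Strain background or inositol supply might change it. With similar yeast, run both temperatures once by default, including the seipin control. If that control is clearly abnormal at 30°C, stay there. If it is clear only at 37°C, use 37°C and retest earlier negatives.

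If neither temperature works, check imaging resolution. Then, or if heat harms the cells, try driving steryl ester synthesis directly, which produces droplets and can bring out a clear seipin defect. Grow cells lacking all four neutral lipid acyltransferases in raffinose, induce plasmid-borne ARE1 with 2% galactose, and score morphology at 24 hours. This requires overexpression and a different carbon source.

In any organism, sparse droplets near the resolution limit leave little room to see a morphology change. Outside yeast, check droplet abundance and try raising steryl ester supply directly if needed, without assuming that warming will help.

Growth at 30°C is adequate for scoring seipin defects in wild-type or triacylglycerol-only yeast, where warming does not strengthen them. A clear, reproducible defect at 30°C in steryl ester-only cells also stands. If a weak or negative result at 30°C lacks a clearly abnormal seipin control, repeat it at 37°C. Accept a negative only when that control is clearly abnormal, remembering that subtler defects could still escape detection.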